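Someone measuring a vaccine stock would reasonably expect any cell line that supports infection to reveal it. Mild Newcastle disease vectors, however, leave some lines almost unmarked, so scoring visible injury underestimates the stock.

Coral tests can also reassure falsely. A solvent may leave survival and photosynthesis intact while, by an unknown route, making the animal throw out its digestive threads. In each case, the score depends on a response that need not accompany the thing being sought.

Exercise

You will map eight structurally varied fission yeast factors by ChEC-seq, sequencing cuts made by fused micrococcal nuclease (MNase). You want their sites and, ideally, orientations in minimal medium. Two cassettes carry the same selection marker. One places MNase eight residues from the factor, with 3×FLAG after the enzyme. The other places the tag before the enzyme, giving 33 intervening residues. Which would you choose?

Solution

Binding is the hidden state, like infection or stress, and cleavage is its outward symptom. In budding yeast, an eight-residue linker can remove that symptom altogether, probably when the tagged terminus is remote from DNA. Suspect the same here: the compact cassette could turn some binders into apparent nonbinders.

Choose the second cassette, in which the epitope adds length. Compactness guarantees neither tighter nor one-sided cuts, so seek orientation by tagging the DNA-proximal end. Because the species differs, pilot the fusions for enrichment at known sites over random regions. Assign sites and orientation after about 30 seconds in calcium, and corroborate late peaks lacking good motifs with a separate assay.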